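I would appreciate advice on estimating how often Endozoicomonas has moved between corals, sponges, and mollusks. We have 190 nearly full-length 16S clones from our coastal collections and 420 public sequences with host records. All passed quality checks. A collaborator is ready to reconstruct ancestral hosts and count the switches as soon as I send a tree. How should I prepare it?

Each clone arises from a single 16S copy, and an Endozoicomonas genome can contain several divergent ones. A pooled tree may therefore place the same symbiont on distant branches, causing your collaborator to count a switch twice or infer one from uneven copy sampling. Here is how I would proceed.

1. Align all sequences of at least 1,400 bases with individual copies from complete genomes or cloned isolates. Identify blocks that distinguish copies within a strain and reappear in other strains.
2. Use those positions to type your clones and all the public sequences. This matters most, because untyped references bring the problem straight back. Exclude ambiguous cases.
3. Select the type with the best reference coverage. Budget for losing roughly a third, and tabulate losses by host because they affect the reconstruction. Treat another plentiful type as a separate dataset.
4. Realign using MAFFT Q-INS-i, including Hahella and Zooshikella as outgroups.
5. Estimate maximum-likelihood and Bayesian trees under GTR with gamma-distributed rates, plus a parsimony tree. Verify Bayesian convergence and run 1,000 bootstraps for each other method.
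6. For each pair of fully resolved trees with n tips, divide the number of unshared splits by 2(n − 3). This relative Robinson–Foulds distance can be around two-thirds even with one copy type.
7. Send the strict consensus. Recognize host-specific clades only where it retains them, preferably across individuals, sites, and studies. If the backbone collapses, an exact switch count may be out of reach.
8. Add any short sequences afterward. Remove other types, flag fragments lacking diagnostic positions, and use a naive Bayesian classifier trained on your clades at 80% confidence.

The size of the error from mixing copies is unknown, so also inspect an unfiltered tree labeled by type and host. Keep host categories broad, and remember that all three methods can share a bias.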